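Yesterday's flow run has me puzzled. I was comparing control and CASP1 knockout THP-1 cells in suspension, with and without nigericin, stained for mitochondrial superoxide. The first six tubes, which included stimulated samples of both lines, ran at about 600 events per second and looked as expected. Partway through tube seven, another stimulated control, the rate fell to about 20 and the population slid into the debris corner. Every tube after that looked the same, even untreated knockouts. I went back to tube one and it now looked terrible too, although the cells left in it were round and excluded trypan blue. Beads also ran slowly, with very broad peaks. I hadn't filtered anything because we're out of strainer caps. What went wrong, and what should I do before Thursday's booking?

You almost certainly had a partial clog in the sample probe or flow cell. Slow, broad beads put the fault in the instrument, and tube one's healthy cells confirm it. The likeliest culprit is a clump from tube seven, since nigericin makes control THP-1 cells pyroptose and release sticky DNA.

Tell the facility today so the blockage doesn't sit until Thursday, then work through these steps.

1. Clear the line. Following the facility's procedure, prime or backflush two or three times, then run 10% household bleach or the approved cleaner for ten minutes on high, followed by ten minutes of water.

2. Rerun the QC beads. Normal rates and peak widths mean it's fixed. Otherwise, check for air in the sheath filter and, on a pressurized system, a leaking tube seal or tank lid. If those are fine, ask staff to clean or replace the probe.

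3. Find a filter. Ordinary 40 µm cell strainers or squares of nylon mesh work as well as caps. Filter each sample just before running it.

4. Reduce clumping. Keep cells at or below a million per mL, spin at about 300 g and resuspend gently. Add DNase I at 50 to 100 µg/mL during staining, in HBSS with calcium and magnesium. Leave out EDTA, which inhibits it. If samples are still stringy, shorten the nigericin treatment.

5. Protect the run. Start with beads and untreated cells, flush with water between stimulated tubes, and watch scatter against time so you can stop as soon as it drifts. Stagger stimulation and staining to keep timings matched.

Discard the data from tube seven onward. The original files for tubes one to six should be usable if their time plots are steady.

On Thursday, include a far red viability dye and analyze negative and positive singlets separately. Oxidized MitoSOX and similar dyes bind nuclear DNA in dying cells, which could make controls look brighter than knockouts simply because more are dying. However, a live gate misses cells with open gasdermin D pores, and ruptured cells are lost altogether. Consider running both lines with and without 5 mM glycine, from an hour before nigericin through acquisition, to limit rupture. Protected cells still take up the viability dye, so check that it works in your THP-1 cells by seeing whether LDH release falls to the knockout level.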